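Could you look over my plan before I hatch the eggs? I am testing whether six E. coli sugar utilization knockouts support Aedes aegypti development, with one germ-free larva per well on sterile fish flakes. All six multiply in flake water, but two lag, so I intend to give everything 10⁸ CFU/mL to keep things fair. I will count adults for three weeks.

Start all six and wild type at about 10³ CFU/mL, and keep 10⁸ only to test rescue. Larvae eat the inoculum, which is probably why a heavy one can completely conceal a real defect.

Dilute washed cells at 10⁹ CFU/mL 10,000-fold and use 200 µL per 20 mL final volume. The best dose is unsettled, so first confirm that wild type reliably yields adults.

To handle lagging growth, count CFU in water over time and in washed larvae. Fewer adults with normal counts points to metabolism. With low counts, retest at intermediate doses.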